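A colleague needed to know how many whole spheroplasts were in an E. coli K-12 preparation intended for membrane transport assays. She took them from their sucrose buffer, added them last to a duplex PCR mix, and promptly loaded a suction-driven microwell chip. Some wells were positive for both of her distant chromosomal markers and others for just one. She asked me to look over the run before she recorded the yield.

Her yield may be too low. Spheroplasts can burst on dilution into PCR mix, dispersing their markers before partitioning, and her promptness only made that interval briefer. She should repeat the run by part-filling the wells with spheroplasts in sucrose buffer, drawing in concentrated mix to 1x, and sealing directly with oil. Each spheroplast then breaks where both markers stay trapped together. This run cannot reveal the size of any loss, so she should try both orders on one preparation, after confirming that the buffer does not inhibit amplification.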